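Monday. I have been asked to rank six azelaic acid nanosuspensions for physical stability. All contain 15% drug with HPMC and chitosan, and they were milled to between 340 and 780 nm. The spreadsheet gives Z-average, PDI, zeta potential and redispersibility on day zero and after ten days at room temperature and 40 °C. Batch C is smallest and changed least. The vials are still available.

I am tempted by C, but none of these columns excludes recrystallisation. DLS follows the majority population and can miss a few large crystals. Finer particles are more soluble, so C could be feeding needles fastest, particularly at 40 °C.

Before ranking anything, I will redisperse each vial and inspect a wet, undiluted drop by optical microscopy at 200× and 500×. Needles over 2 µm mean rejection. I also need fresh preparations, to separate initial failures from storage failures. Only needle-free batches get ranked, even if a coarser one wins.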